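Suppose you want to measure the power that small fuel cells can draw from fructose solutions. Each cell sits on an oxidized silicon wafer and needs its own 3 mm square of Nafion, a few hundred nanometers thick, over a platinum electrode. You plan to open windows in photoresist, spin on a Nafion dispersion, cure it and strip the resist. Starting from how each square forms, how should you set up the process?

Each power reading is meant to describe a cell with one complete membrane. For liftoff to deliver that, the resist must keep its pattern during coating, and the Nafion in each window must part from the Nafion being removed.

If only the dry film mattered, ordinary 1–2 µm resist would be enough, since it is already several times taller. That reasoning is sound for thin evaporated metal. Nafion, however, arrives as a liquid that is mostly solvent, wets the resist and then dries. Its final thickness does not tell you what happens in between.

You might next predict that deep windows would trap liquid and leave rims. Yet very thick resist, about 15–20 µm, helps Nafion pattern and lift off properly. That figure rests on anecdote and cannot be calculated from the film thickness. Perhaps deep wells isolate each pad as it dries, or perhaps thick resist better survives the 2-propanol. Both guesses lead to the same procedure.

1. Pattern the windows in 15–20 µm of AZ 4620. This is the key choice.
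2. Dilute the Nafion to 0.83% with 2-propanol and spin at 750–1000 rpm for 3–10 seconds.
3. Cure at 120 °C for 20 minutes, expecting a film of about 60–420 nm.
4. Check that the resist pattern is intact, then lift off.
5. Confirm that the pads are complete, attached and thick enough, with clean gaps between them.

The remaining consideration is cost. If thick resist would take substantial development or sacrifice resolution you need, first run this recipe on test pieces with about 2, 7 and 15–20 µm of resist, ideally from one family. Inspect the resist after coating, count torn, missing or bridged pads after liftoff, and accept a thinner layer if it does equally well. If thick resist is easy to add, simply use it for the fructose cells.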